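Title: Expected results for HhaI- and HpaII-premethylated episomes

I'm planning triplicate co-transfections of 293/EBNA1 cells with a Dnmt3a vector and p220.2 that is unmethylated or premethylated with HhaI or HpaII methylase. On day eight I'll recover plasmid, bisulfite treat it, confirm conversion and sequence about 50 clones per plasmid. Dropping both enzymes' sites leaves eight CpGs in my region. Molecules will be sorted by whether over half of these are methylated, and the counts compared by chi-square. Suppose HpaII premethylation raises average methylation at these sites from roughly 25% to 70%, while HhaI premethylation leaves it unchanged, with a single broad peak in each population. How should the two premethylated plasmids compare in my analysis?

Once in the nucleus, your episome replicates about once per cell cycle. DNMT1 largely restores its existing marks each time, while Dnmt3a adds new ones. Extraction ends that activity, and the methyl groups remain stable until bisulfite reads them. Because you drop the HhaI and HpaII sites, the eight scored CpGs report methylation acquired in the cells.

Could the 50% cut-off create or hide a difference? A molecule needs five methylated sites to count as high. At 25% it typically carries two, and at 70% five or six. With independent sites, about 3% and 80% of molecules would qualify. Broad peaks might bring that to roughly 15% and 70%, or 7 against 35 clones out of 50, which is still a very large difference. Moving the threshold by one site would change the counts but not the conclusion. The means would have to be much closer for its position to decide the result.

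Expect the HpaII plasmid to have significantly more highly methylated molecules than either the HhaI plasmid or the unmethylated control, probably at p below 0.001. HhaI should resemble the control. Your analysis works as planned, with the two bins describing a shift in one broad population.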